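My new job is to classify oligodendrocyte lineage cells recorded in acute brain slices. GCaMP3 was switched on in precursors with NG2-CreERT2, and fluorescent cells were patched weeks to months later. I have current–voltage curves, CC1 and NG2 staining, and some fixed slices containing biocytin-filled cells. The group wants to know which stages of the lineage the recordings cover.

I should start with how a cell got into this dataset: it had to be visible alive. Because this reporter weakens as oligodendrocytes mature, the myelinating stage could be almost entirely missing, however old the animals were.

NG2+/CC1− cells with rectification and sodium currents are precursors. It would be easy to call all the linear, CC1+/NG2− cells mature, but that profile appears during differentiation. My default for them will be differentiating, putatively premyelinating, with the selection method stated alongside.

To move a cell beyond that, I need filled processes joining sheaths positive for myelin basic protein. I will stain the stored slices with thorough permeabilization and follow branches through optical sections roughly 0.3 µm apart. A negative counts only where neighboring myelin is labeled equally deep.

I have only qualitative grounds for the dimming, and no established mechanism, so I will compare native and anti-GFP signals in fixed tissue. Sheath-bearing cells revealed only by antibody would support a sampling bias. I must not report a stage as absent from the brain because nobody patched it.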